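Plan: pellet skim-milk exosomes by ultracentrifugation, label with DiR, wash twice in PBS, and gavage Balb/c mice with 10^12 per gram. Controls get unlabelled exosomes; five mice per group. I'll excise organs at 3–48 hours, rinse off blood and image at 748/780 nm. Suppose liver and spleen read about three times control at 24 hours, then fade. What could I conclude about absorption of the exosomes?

The camera sees DiR wherever it ends up, and your unlabelled group only measures autofluorescence. The question is therefore whether dye could reach liver and spleen without an exosome carrying it.

One route starts in the preparation. DiR is barely soluble in PBS and forms aggregates that can pellet with vesicles, so two washes need not remove it. A skim-milk pellet also contains casein and residual lipid material that take up the dye. Much of your fluorescent dose could be on something other than exosomes.

The second route remains even with a perfectly clean preparation. DiR is held in the membrane noncovalently, and gavage exposes it to bile salts, lipases and dietary fat. Dye released into mixed micelles can enter enterocytes and leave in lipoproteins, whose remnants are cleared largely by the liver, with some uptake by splenic macrophages. DiR remains fluorescent after its original carrier is destroyed, so a rise at 24 hours followed by fading fits this route too.

Very little transfer would be needed. You are giving roughly 2 × 10^13 particles per mouse, and near-infrared tissue background is low, so a small fraction of the dye could plausibly triple the reading. That could account for the whole effect.

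You could conclude that DiR-derived fluorescence reached liver and spleen, but you could not say whether intact exosomes were absorbed, or how many. I'd purify the labelled vesicles by density gradient or size exclusion, and add a dye-only mock preparation taken through the same washes, plus fluorescence-matched DiR in liposomes or exosome-depleted milk. Similar organ signals in those groups would show that exosomes aren't required. A negative dye-only group would not settle it, since aggregates may be poorly absorbed. To claim intact uptake, you would need independent evidence, such as bovine-specific vesicle protein and cargo recovered together in plasma vesicles.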